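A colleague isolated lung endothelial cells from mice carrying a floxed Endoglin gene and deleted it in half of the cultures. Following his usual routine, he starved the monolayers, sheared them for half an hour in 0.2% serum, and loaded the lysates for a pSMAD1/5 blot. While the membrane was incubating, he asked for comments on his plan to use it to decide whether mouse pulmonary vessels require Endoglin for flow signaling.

Serum is the source of the BMP9 and BMP10 behind this signal, so his cells had very little ligand. That can make Endoglin appear necessary when well-supplied cells would manage without it. He should base his decision on unstarved cultures in 20% serum, comparing genotypes at 30 minutes and again at 24 hours, with static cultures fed identically. A requirement holds only if the deletion lowers signaling there. The later sample could even reveal an increase, although that expectation comes from sparse human cell evidence and needs this direct check in mouse cells.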